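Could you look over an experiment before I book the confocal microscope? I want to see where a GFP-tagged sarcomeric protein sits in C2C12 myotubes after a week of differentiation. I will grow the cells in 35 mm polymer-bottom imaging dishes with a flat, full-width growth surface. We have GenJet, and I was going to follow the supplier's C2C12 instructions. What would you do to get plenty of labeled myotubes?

The supplier has you transfect trypsinized cells in suspension, which impairs their later fusion. You would probably be searching among rounded cells for a few short, faint myotubes. Denser replating won't rescue them, and neither will postponing transfection until myotubes have matured.

Grow the myoblasts directly in your imaging dishes to around 95% confluence and leave them attached. For each dish, incubate 2 µg DNA with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes on the bench. Aspirate the medium, put on 200 µL fresh serum-free DMEM, and distribute the complexes drop by drop, making sure the layer is just covered. Allow 20 minutes at 37°C, then top up with 2 mL warm growth medium. After 3.5 hours, wash with PBS and begin differentiation in medium with 2% horse serum and 1 µM insulin, feeding daily.

Experience with this approach is narrow and doesn't cover your protein, so try a pilot dish first. Watch its attachment, fusion and fluorescence through day 7 to choose your imaging date.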